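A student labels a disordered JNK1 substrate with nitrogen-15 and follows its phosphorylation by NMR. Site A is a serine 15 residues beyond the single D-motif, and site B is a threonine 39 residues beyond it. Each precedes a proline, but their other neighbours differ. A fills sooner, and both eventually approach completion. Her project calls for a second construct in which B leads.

Question 1. Will bringing B closer to the D-motif make it lead?

Answer. Probably not. A's proximity is confounded with its sequence. From about 13 to 43 residues downstream, spacing contributes little, while flanks and JNK1's preference for serine over threonine largely set the order. Placing A upstream would suppress it strongly, but it might never finish.

Question 2. What should she build?

Answer. She should give both sites matching flanks, then make two versions, one with serine at A and threonine at B, and one with those acceptors exchanged. Unequal flanks can override the acceptors. If reversal fails, she should exchange acceptors together with their flanks.

Question 3. How can she establish that it worked?

Answer. She should assign peaks with single alanine mutants, fit p(t) = 1 − exp(−kt), and calculate r = k_fast/k_slow for both versions. For independent sites, r/(1 + r) of molecules react at the faster site first. Clean reversal remains an inference and reports from different labs disagree, so she must confirm that B leads and both sites finish.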